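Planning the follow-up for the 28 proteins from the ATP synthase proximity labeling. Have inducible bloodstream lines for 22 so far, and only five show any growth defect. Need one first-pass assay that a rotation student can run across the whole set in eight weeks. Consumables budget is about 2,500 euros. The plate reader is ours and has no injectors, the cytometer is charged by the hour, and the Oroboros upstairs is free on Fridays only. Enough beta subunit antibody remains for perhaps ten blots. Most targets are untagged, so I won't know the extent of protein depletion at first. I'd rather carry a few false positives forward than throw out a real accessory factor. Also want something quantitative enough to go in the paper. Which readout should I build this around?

Build it around carboxyatractyloside sensitization, measured by resazurin as the induced versus uninduced EC50 ratio. Bloodstream cells tolerate substantial ATP synthase loss, but blocking the ADP/ATP carrier that feeds the enzyme can expose it in lines that grow normally. Shifts can exceed tenfold, whereas oligomycin's are small enough to lose real hits in noise. It needs no injectors or antibody, but doses reach millimolar, so check solubility and price first. If necessary, use smaller wells or a few informative doses.

Spend two weeks piloting both drugs and seeding density, using parental cells and, ideally, a known subunit knockdown such as OSCP, each with and without tetracycline. Choose by shift relative to scatter, bearing in mind that assembly factors may respond differently. Preinduce for about four days (less for the five slow growers), seed about 2,000 to 5,000 cells per mL, and run ten threefold-spaced doses in duplicate with both conditions on one plate. Add resazurin to about 45 µM after 48 hours and read 24 hours later at 544/590 nm, checking that the signal is linear. Normalize each condition to its own solvent control.

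Three independent runs come to 66 plates plus controls, manageable in four weeks, leaving two for repeats. Report geometric mean ratios with confidence intervals, or lower bounds if uninduced cells never reach half inhibition. Advance anything consistently shifted beyond the parental scatter, plus all five growth-defective lines. Freeze pellets for RT-qPCR, and treat negatives as unresolved until depletion is confirmed.

Counterscreen hits with an unrelated drug such as eflornithine to catch general sickness. Hits can also reflect carrier or ATP supply defects, so save the antibody for native blots of the best few. The Oroboros is too slow for screening, but with a fluorescence module it can test the shortlist for ATP-driven polarization using safranin O in permeabilized cells, catching partial defects that TMRE misses.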